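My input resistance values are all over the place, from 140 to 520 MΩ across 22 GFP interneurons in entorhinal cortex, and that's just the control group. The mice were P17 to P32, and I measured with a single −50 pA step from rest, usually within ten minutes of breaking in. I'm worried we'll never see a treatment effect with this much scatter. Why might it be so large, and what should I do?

Most likely you're pooling several cell types. That range is believable for entorhinal interneurons, since fast-spiking cells tend to sit at the low end and many others are much higher. Which GFP line is it? GAD67-GFP labels nearly all classes, and even restricted lines such as GIN label a mixture that can differ between regions. Age is my next suspect, because input resistance can still be falling between P17 and P32. Measurement probably adds the rest: your step moves these cells by 7 to 26 mV from different resting potentials, recruiting different amounts of Ih, and a leaky seal lowers the value.

Before recording more, plot resistance against age, resting potential, layer and dorsoventral position, marking cells by animal. If you saved spikes, add half-width and adaptation. Low values with narrow spikes point to cell type, a downward slope with age points to maturation, and low values in depolarized cells with small spikes suggest damage. Staining spare sections for parvalbumin and somatostatin will show what your line labels here.

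For the next round, choose one layer and a narrow window, such as P26 to P32, and interleave treated and control littermates. Note the resting potential, then hold near −65 mV and measure at a fixed time, say three minutes after break-in, with the bridge balanced and access below about 25 MΩ. Use 500 ms to 1 s steps from −20 to +10 pA in 5 pA increments, average five repeats and fit the slope. Add a firing series and 0.2% biocytin so you can classify cells blind to treatment.

The experiment is probably still feasible. If your coefficient of variation is around 35%, detecting a 25% difference with 80% power takes roughly 30 independent cells per group, falling to about 17 if you reduce it to 25%. Allow extra for clustering, spread them over at least six mice per group, and analyze log resistance with animal as a random effect. If the treatment acts acutely, measure before and after in each cell, which sidesteps most of the scatter.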